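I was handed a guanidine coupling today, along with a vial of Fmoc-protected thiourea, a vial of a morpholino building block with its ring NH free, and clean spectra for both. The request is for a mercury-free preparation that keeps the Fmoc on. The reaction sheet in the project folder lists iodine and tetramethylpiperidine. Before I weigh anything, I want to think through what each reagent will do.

Iodine will give me a carbodiimide, and both my substrate and that base are secondary amines. Bulk will not keep tetramethylpiperidine out, so its adducts would be my main byproducts, and trimming it leaves the rival present. I will switch to tertiary N-ethylmorpholine, which cannot be captured permanently. A big excess helps the yield and spares Fmoc. Into dry dichloromethane go the amine, iodine, base and lastly thiourea. The best loading is unsettled, so I will try 5, 10 and 20 equivalents and see where the yield flattens.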